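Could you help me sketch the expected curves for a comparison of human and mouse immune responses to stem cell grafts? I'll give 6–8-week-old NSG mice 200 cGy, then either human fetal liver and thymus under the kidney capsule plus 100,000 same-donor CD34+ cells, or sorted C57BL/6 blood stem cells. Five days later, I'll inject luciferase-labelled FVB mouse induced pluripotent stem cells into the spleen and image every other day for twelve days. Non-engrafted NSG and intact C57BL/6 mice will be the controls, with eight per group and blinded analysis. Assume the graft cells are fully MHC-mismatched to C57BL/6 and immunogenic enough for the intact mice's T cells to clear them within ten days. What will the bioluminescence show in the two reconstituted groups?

Expect the signal to persist and rise in both reconstituted groups, much as in the non-engrafted NSG mice. Neither group is likely to reject the graft within your window, because neither will yet have a working T cell compartment.

Your imaging covers days 5 to 17 after reconstitution. Sorted mouse stem cells must produce progenitors, seed the rudimentary NSG thymus and go through selection, so useful numbers of peripheral T cells take roughly six to eight weeks. Humanised mice with fetal liver and thymus generally need about twelve to sixteen weeks. The thymic implant carries some existing thymocytes, but too few are likely to emerge and function this early to clear a proliferating graft. Some donor myeloid cells and early NK cells may appear, especially with mouse stem cells, but I would expect at most a modest slowing of growth.

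On a log plot of photon flux, draw all four groups starting together, with a possible dip over the first few days as some injected cells die. The intact C57BL/6 curve may then rise briefly before falling to background by about day ten. The other three should climb roughly together through day twelve. Irradiation could shift the reconstituted curves somewhat, so give the non-engrafted controls the same 200 cGy.

Overlapping curves would therefore say nothing about whether human and mouse immune systems differ in their ability to reject these cells. To make that comparison, delay the challenge until about twelve to sixteen weeks, use age-matched controls, and confirm donor T cells in each animal's blood first. Watch the humanised mice for graft-versus-host disease as they age. Bear in mind too that FVB cells are an allograft for the mouse system but a xenograft for the human one, so a matched comparison of allorejection needs mismatched human stem cells in the humanised arm.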